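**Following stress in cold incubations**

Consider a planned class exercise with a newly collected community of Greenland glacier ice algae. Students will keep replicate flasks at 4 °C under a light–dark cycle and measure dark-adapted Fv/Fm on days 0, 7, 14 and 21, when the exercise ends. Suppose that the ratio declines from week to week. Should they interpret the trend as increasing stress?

Interpreting Fv/Fm begins with the age of the sample and its light history. The ratio measures the potential efficiency of photosystem II, and in these algae it parts company with electron transport in two known circumstances. During the first three weeks of darkness, it holds steady or rises while the maximum relative electron transport rate, rETRmax, drops. After five months at 4 °C, it remains near 0.5 although transport is no longer measurable. A rapid light curve is needed to judge activity in such material.

The class flasks receive light every day and are followed for only three weeks. Under those conditions, Fv/Fm and rETRmax decline together, and the ratio is a useful indicator of stress. The usual procedure therefore applies.

1. Sample at the same point in the light cycle each week, so that daily variation is not mistaken for a trend.
2. Mix each flask gently and withdraw an aliquot, keeping it cold.
3. Zero the fluorometer with a filtered blank, and use consistent instrument settings.
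4. Dark-adapt the aliquot for at least 5 minutes, using the same duration on every occasion.
5. Read minimum fluorescence, F0, then deliver a saturating pulse to obtain Fm.
6. Calculate Fv/Fm = (Fm − F0)/Fm. If F0 were 120 and Fm were 400, for instance, the result would be 0.70, which is typical of fresh material.
7. Plot each flask against time, and summarise the change from day 0 across replicates.

A decline does not identify what is stressing the cells, but the exercise asks only whether stress is increasing. Nor does it mean that photosynthesis has stopped, since transport is still measurable at three weeks. Students should report a consistent fall in Fv/Fm as rising stress over the 21 days.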